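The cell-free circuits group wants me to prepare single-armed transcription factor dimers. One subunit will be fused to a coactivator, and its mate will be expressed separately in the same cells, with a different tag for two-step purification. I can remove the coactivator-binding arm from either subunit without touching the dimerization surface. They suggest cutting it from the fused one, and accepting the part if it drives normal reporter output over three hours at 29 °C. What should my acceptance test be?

Reporter output can't certify that each dimer has a single arm, and the tags only show how the chains were paired during purification. The suggested cut is the one that destabilizes tethered MglA–MglB. There, full-length homodimers appear, and one activity, GDP release, remains almost unchanged despite clear defects in others. Carrying that over to a transcription factor is a guess on my part, but two-armed dimers would defeat the purpose of this part.

I'll make both single-armed versions, the two-armed and armless fusions, and unfused controls. Each will spend three hours at 29 °C in circuit buffer at its working concentration. Afterwards I'll gel-filter it and establish what each peak contains, by light scattering or by band ratio on a gel, whatever its elution volume. I'll then compare reporter output and a direct transcription assay against the two-armed fusion.

Trimming the unfused subunit leaves MglA–MglB intact, so that orientation seems the better bet. I'll hand over whichever single-armed version is active and still has the intended composition after three hours.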